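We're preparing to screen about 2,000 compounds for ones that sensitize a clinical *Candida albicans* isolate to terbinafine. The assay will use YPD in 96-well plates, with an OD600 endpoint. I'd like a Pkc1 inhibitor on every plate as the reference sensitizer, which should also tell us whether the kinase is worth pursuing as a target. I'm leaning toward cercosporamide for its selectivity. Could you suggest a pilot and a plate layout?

Make staurosporine your reference. In one clinical isolate in YPD, 100 µg/mL cercosporamide potentiates fluconazole and fenpropimorph but fails to potentiate terbinafine, even though all three drugs block ergosterol synthesis. Staurosporine potentiates the whole set. Genetics in laboratory strains points the same way, since losing *PKC1* causes terbinafine hypersensitivity and replacing it restores tolerance. With cercosporamide as your only reference, you could reject a working assay or abandon a useful target.

1. Set up the pilot with 2 µg/mL terbinafine and 37.5 ng/mL staurosporine in YPD. Keep the inoculum and solvent the same across wells, and include medium blanks.

2. Your isolate may not match the one in which the inhibitors are known to disagree, so put six conditions on that plate. These are vehicle, staurosporine and 100 µg/mL cercosporamide, each with and without terbinafine.

3. Read OD600 after 48 hours at 30°C. Look at the single-compound wells first. Each should retain most of the vehicle's growth, and any dose that doesn't should be lowered.

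4. Subtract the blank and divide each terbinafine condition by its antifungal-free partner. A sensitizer gives a smaller ratio than vehicle does.

5. If staurosporine sensitizes and cercosporamide doesn't, keep Pkc1 on your target list. Don't try to validate the negative with a fluconazole control, because activity beside fluconazole doesn't establish activity beside terbinafine.

6. On each screening plate, reserve wells for vehicle, terbinafine alone, staurosporine alone and the combination. Test hits without terbinafine as well, so that you can tell toxic compounds from sensitizers.

7. Handle target attribution genetically. Staurosporine inhibits many kinases, so its effect supports a role for Pkc1 without proving one. Deleting and restoring *PKC1* in the screening isolate is the way to establish that role.

Once the pilot shows sensitization by staurosporine, start the library with that combination as your positive control.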